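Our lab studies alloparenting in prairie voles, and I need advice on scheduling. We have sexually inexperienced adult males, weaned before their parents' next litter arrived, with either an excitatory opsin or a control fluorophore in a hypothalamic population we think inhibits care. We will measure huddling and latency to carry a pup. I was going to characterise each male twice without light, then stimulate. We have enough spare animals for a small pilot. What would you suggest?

Huddling and carrying scores come from encounters that also give the animal practice with pups. Your two characterisation sessions could therefore consolidate care until stimulation cannot disrupt it. In virgin female mice, a single unstimulated introduction can do this for perifornical Ucn3 activation. The evidence is modest and may not transfer to voles, so spend your spare males on comparing light-first with dark-first testing. If only the light-first males show suppression, order probably matters, although a small pilot cannot rule it out.

Unless the pilot argues otherwise, proceed as follows.

1. Accustom the main cohort to the cable and room without any pup contact.
2. Stimulate during the first meeting, omit light during the second, and stimulate during the third, keeping intervals equal. Match this exactly in controls.
3. Limit meetings to five minutes, removing pups immediately if bitten.
4. Test group by session, retaining non-carriers as censored observations.

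Look mainly for a drop in the final session relative to controls. Check whether control voles improve at all, and whether suppression persists into the unlit session.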